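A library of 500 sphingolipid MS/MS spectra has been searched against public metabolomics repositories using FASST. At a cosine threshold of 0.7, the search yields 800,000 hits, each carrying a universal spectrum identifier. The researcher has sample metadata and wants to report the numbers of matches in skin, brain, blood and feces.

Question 1. Can she count these hits now?

Answer. No. Scores from simplified spectra only nominate candidates. When common fragments dominate, most candidates may fail on raw data.

Question 2. Would twenty convincing mirror plots suffice?

Answer. No. Every unexamined error would remain in her totals.

Question 3. What must she do?

Answer. She must retrieve every hit's raw spectrum, pair peaks one-to-one within 0.02 Da, and recompute Σ(aᵢbᵢ)/√(Σa² × Σb²) from the intensities, including unpaired peaks in the denominator. She then counts only retrieved hits scoring above 0.7 with at least three paired ions.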